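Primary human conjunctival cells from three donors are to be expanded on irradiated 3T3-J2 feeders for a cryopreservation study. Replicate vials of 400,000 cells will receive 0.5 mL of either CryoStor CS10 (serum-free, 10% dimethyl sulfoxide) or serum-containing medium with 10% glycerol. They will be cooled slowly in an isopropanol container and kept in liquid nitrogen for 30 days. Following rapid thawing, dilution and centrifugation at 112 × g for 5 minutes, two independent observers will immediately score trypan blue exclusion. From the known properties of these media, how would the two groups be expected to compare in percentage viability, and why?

Both cryoprotectants limit ice formation and salt concentration during slow cooling, but they cross membranes at different rates. Dimethyl sulfoxide enters and leaves most nucleated cells quickly. Glycerol moves more slowly, so it may protect incompletely after brief equilibration, and it lingers inside on dilution, drawing in water and rupturing some cells. That is the kind of injury trypan blue detects. CS10 also contains impermeant solutes and buffering designed for cold conditions. Serum offers some membrane protection but does not remove glycerol's osmotic disadvantage.

One concern is that cells from CS10 might exclude dye yet divide poorly. Immediate counts miss delayed death in both groups, but there is little reason to expect severe selective damage from dimethyl sulfoxide with rapid thawing and prompt dilution. Even a real difference in later growth would not change the dye-exclusion percentage being compared. It would matter for a claim about stem cell preservation, which would require colony-forming assays.

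The gentle spin could also leave damaged cells in the supernatant, while fully lysed cells go uncounted. This would raise both percentages and could narrow the gap. Reversing the order would require a much greater selective loss of dead cells from the glycerol group, which is unlikely with identical handling. Recording live cells recovered from the original 400,000 would reveal such losses.

CS10 should therefore give the higher immediate viability, mainly because its cryoprotectant equilibrates faster and causes less osmotic injury during removal. Rough expectations are 80 to 90 percent for CS10 and 60 to 80 percent for glycerol, with the direction more certain than the size of the difference. Thirty days in liquid nitrogen should add little damage to either group.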